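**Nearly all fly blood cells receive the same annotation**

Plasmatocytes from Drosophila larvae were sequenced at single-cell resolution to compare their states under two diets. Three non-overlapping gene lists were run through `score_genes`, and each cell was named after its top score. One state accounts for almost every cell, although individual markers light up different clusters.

**Likely cause:** Strongly expressed markers get ill-fitting controls from expression bins, giving one list a head start.

**Fix:** Make Adjusted Neighborhood Scoring your routine method.

1. Rank genes by average log-normalized expression across both diets together.
2. Delete markers ranking in the highest 50.
3. Leaving out the current list's genes, pair each marker with the run of 100 consecutive genes that best matches its average.
4. Per cell, average each marker's difference from its control mean, then relabel by the largest score.

**Verify:** Each score's overall mean should be close to zero.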